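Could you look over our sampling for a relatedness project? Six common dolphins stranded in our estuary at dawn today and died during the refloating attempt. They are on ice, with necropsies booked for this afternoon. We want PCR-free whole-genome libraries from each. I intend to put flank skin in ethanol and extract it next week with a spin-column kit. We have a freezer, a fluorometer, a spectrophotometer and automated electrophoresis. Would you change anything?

Take the skin this afternoon and preserve it promptly, just as you propose. It generally provides the highest yield and purity, with good integrity in animals like yours.

The choice changes when a carcass has lain out long enough to mummify. Sheltered muscle, frozen without ethanol, may then hold longer DNA than the exposed skin, although laboratories have had mixed results and you would need to check both tissues. Your dolphins died this morning and are on ice, so that prolonged exposure never happened.

1. Record each animal's condition on the scale from 1, just dead, to 5, mummified. Yours should score 1 or 2, and skin generally works well through stage 3.
2. Rinse sand from the flank and cut a few thin strips of skin, trimming away the blubber. Change blades and gloves between animals, since carryover could distort your relatedness estimates.
3. Submerge the strips in plenty of 96% ethanol in labelled tubes. Freezing at −20 °C is also suitable.
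4. Freeze a piece of muscle from each animal if time allows. This is an ordinary backup.
5. Next week, blot off the ethanol, mince the amount of skin your kit specifies, and digest it overnight. Finish the extraction according to the kit instructions.
6. Measure quantity on the fluorometer and purity on the spectrophotometer. Absorbance ratios become unreliable below about 20 ng/µL, so do not discard a dilute extract on those alone.
7. Run every extract on the electrophoresis instrument to obtain its DNA integrity number. A concentration reading says very little about fragment size.
8. Compare quantity, purity and integrity separately with your provider's PCR-free specifications, and submit the extracts that pass.
9. Ask for a shallow sequencing run to confirm that the reads are mostly dolphin, then proceed to full depth.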